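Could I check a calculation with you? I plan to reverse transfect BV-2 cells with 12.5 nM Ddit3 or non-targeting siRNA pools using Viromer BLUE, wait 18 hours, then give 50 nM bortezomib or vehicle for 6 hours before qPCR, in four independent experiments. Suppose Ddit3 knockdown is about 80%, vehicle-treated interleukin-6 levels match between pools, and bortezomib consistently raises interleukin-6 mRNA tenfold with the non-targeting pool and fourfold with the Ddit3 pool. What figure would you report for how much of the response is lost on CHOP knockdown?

The response is the rise above vehicle, so the baseline has to come off first. Since vehicle levels match between pools, both fold changes are on the same scale. The non-targeting cells go from 1 to 10, a rise of 9, and the Ddit3 cells go from 1 to 4, a rise of 3. That makes the fraction lost (9 − 3)/9, or 67%. Comparing 4 directly with 10 gives 60%, but that describes the drop in total interleukin-6 mRNA in treated cells, baseline included.

Could transfection have shifted the proteasome or immunoproteasome subunits that bortezomib acts on? Both groups get the same reagent, siRNA concentration and timing, so any general effect of transfection is already built into the tenfold reference response. To create this gap, the pools would have to alter the drug's target differently, for reasons unrelated to CHOP, and nothing here points that way. I wouldn't adjust for it.

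I'd calculate the percentage within each of the four experiments and give the mean with its confidence interval, testing the siRNA-by-drug interaction on the ΔCt values. I'd also state the knockdown alongside it without scaling up to 100%, since the response needn't be proportional to the amount of CHOP.

Report that about 80% Ddit3 knockdown removed roughly two-thirds (67%) of the bortezomib-induced rise in interleukin-6 mRNA.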